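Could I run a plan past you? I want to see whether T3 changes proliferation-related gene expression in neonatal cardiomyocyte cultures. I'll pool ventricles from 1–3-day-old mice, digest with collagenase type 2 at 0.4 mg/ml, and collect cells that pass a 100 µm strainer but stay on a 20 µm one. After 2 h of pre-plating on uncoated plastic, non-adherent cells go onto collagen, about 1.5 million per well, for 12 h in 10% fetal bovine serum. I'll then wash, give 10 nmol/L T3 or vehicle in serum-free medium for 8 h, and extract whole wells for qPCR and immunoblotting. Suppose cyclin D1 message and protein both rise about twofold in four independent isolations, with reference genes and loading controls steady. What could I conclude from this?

Let's sketch who ends up in the well, because the extract averages over all of them. Pre-plating removes many fibroblasts but leaves some, along with endothelial cells. The 20 µm strainer lets small non-muscle cells through, although it will also lose small single myocytes and retain clusters with passengers. We should expect an enriched culture rather than a pure one.

Could those passengers produce the whole rise? If they supplied roughly 10–20% of baseline cyclin D1, they would need a six- to elevenfold induction to double the total. Even if they supplied half, they would need to triple it while the myocytes did nothing. That is possible, but it is the less likely reading, since neonatal myocytes are well-established T3 targets and should make up most of the material. Overgrowth is less plausible still, because both arms share one cell pool, have only 12 hours in serum and differ for just eight serum-free hours.

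We also need to separate cyclin D1 from division. In neonatal myocytes it can accompany hypertrophy, DNA replication or binucleation without producing new cells, which limits the biological claim but leaves the expression result intact.

We can conclude that 10 nmol/L T3 raises cyclin D1 message and protein about twofold within eight hours in these cardiomyocyte-enriched cultures, most likely mainly in the myocytes. That answers the gene-expression question. Co-staining cyclin D1 with troponin T would make the cell assignment direct, while claiming proliferation would require later myocyte counts or evidence of completed cytokinesis.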